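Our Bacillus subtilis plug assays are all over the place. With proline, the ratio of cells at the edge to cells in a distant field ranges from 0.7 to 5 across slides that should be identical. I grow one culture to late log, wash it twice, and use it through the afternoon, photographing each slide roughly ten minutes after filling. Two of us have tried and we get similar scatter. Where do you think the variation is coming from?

My best bet is that the cells are changing over the afternoon. Washed B. subtilis loses motility as it runs short of oxygen and energy, and can lyse in buffer. Plot your existing ratios against time since washing, using the image timestamps. A downward trend points to the first cause below, while scatter throughout points to the others.

1. The suspension is ageing. Compare swimming just after washing and two hours later. Stagger your cultures so each batch is used within about 45 minutes, and keep it shallow and gently shaking. A usual buffer is 10 mM potassium phosphate at pH 7, with 0.1 mM EDTA, 0.14 mM calcium chloride, 0.3 mM ammonium sulfate, 5 mM lactate and 0.05% glycerol.
2. Oxygen differs between chambers. B. subtilis is strongly aerotactic, so bubbles and open edges compete with your plug. Look for bands there and sluggish cells in the centre. Dilute to OD600 0.05 to 0.1, centre the plug, and keep the reference field well away from air.
3. Filling disturbs the gradient. If cells drift together in one direction, you have flow. Use fixed spacers and volumes, let every plug set for five minutes in a humid box, and fill slowly once.
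4. Sampling adds noise. The band moves with time, and density changes sharply near the glass. Photograph at exactly ten minutes at mid-depth, averaging four positions around the plug and enough distant fields to count a few hundred cells.

To separate these in one afternoon, run three proline and three buffer slides straight after washing. Repeat three hours later with both the old suspension and a fresh one harvested at the same OD. If fresh cells restore the response, age is your problem. If even the fresh buffer slides scatter widely, work on the chambers and imaging.

Should the scatter survive all that, a capillary assay with plate counts is usually easier to quantify.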